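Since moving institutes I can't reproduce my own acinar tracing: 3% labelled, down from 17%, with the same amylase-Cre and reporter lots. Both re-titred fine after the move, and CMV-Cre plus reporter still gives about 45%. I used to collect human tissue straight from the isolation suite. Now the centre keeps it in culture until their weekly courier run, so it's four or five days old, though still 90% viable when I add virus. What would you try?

The likeliest cause is the days in warm culture. Human acinar cells lose much of their amylase expression within a few days at 37°C while staying perfectly viable, so there is little promoter activity left to drive Cre. Your titres and unchanged CMV-Cre result argue against a virus or delivery problem.

I'd ask the centre to keep your share at 4 to 8°C in serum-containing medium from isolation day, and ship it cold. Cold preserves acinar identity for about a week, so the weekly courier should do, but necrosis sets in beyond ten days. Adenovirus still transduces in the cold, so infect overnight at 4°C in serum-free medium, then wash, culture at 37°C and score about five days later.

To check, have them split one prep, half cold and half under their usual culture conditions, and infect both the same way, with CMV-Cre controls for both. At each infection, sample for AMY2A, PTF1A, KRT19 and SOX9 by qPCR, since stored amylase protein can outlast transcription. If the cold half keeps its amylase mRNA and labels well while the warm half doesn't, you have your answer. Match cold exposure across later experimental groups.

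If chilled tissue also labels poorly, stain for amylase and CK19, as this centre's fraction may simply contain fewer acini. In that case, ask for the dense, acinar-rich pellet from the islet purification.

If cold storage isn't possible, I'd try these in order:

- Get tissue on the day of isolation, sent cold overnight by your own courier or collected in person.
- Ask the centre to add your viruses on isolation day, if their biosafety approval allows. The recombined reporter stays on after amylase falls, although adenoviral genomes dilute in dividing cells.
- Accept only preps isolated within a day or so of the weekly courier run.
- Have them label fresh tissue with fluorescent UEA-1 lectin, then sort the acinar-derived cells on arrival, validating purity first.

I wouldn't raise the amylase-Cre dose to compensate, because that risks labelling non-acinar cells. Keep the 3% experiments separate from your earlier data too, as those cells may be an unrepresentative subset that held on to acinar identity longest.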